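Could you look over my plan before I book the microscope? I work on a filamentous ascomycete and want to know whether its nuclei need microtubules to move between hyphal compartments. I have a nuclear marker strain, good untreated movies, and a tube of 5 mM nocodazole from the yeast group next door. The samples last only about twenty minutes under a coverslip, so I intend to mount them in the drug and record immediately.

Spend your first session finding the dose that removes microtubules that quickly, and be ready to reach hundreds of micromolar. Your neighbors probably use about 50 µM. Podospora anserina keeps bundles at 175 µM and needs about 350 µM for immediate loss. With bundles left, moving nuclei would tell you little.

Replace that tube first. Final DMSO percentage equals 100 × final drug concentration ÷ stock concentration, so your stock would give 7% at 350 µM. A 33 mM stock gives about 1.1%.

Next, obtain a fluorescent tubulin strain. Mount it at about 30, 45, 90, 175 and 350 µM, using fresh, crystal-free dilutions and matched DMSO controls. Keep the cell type, mount and delay identical to the real experiment. Take the lowest concentration that eliminates bundles, then record nuclei and tubulin in the same cells. If movement stops, try a washout to help exclude toxicity.

The Podospora figure has narrow support, and experience elsewhere varies. Your fungus may need far less, so trust your own series.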